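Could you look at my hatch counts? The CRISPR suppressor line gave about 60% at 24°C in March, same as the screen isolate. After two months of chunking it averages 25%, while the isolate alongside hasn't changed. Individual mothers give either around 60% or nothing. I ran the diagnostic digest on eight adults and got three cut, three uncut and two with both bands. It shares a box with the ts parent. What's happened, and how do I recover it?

Your line has almost certainly become mixed with the ts parent. A clean homozygous stock would give one digest pattern, whereas you have edited, unedited and apparently heterozygous animals. Mothers giving either 60% or nothing fit that, and suggest the suppressor works as well as ever. Parent worms could have come across on a spatula or crawled between plates. The other possibility is that the founder was heterozygous, although the full 60% in March makes that less likely. The two double-banded animals could reflect mating, segregation from that founder or incomplete digestion. The cure is the same in each case.

If you froze the line in March, thaw it and genotype a dozen animals. Meanwhile, single 16 to 20 young L4 hermaphrodites from the current stock at the permissive temperature, since at that stage they won't have mated. Let them lay for two days, then genotype each mother, including parent DNA and a known edited sample as digest controls. Your numbers suggest about a third will be homozygous for the edit.

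Keep two or three of those plates and check 8 to 12 offspring from each, all of which should show only the edited pattern. Sequence both the edit and the ts allele, then repeat the hatch counts at 24°C with about ten mothers per line, beside the isolate and parent. You should be back near 60% with no zero broods. If confirmed homozygotes still give zeros, check that they are laying fertilised eggs, then outcross and reisolate the edit to remove any background mutation.

Freeze the recovered line straight away, give it a separate box, and maintain it by picking, since chunking carries contaminants along. Set aside the counts from the mixed stock, and repeat anything else that relied on it since March.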